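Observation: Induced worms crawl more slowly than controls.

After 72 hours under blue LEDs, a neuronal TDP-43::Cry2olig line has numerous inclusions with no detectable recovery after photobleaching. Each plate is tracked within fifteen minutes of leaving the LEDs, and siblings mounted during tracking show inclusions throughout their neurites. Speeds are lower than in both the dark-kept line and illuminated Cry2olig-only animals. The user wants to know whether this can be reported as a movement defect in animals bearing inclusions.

Assessment: That reading is sound. It becomes doubtful when animals wait overnight in darkness, because even inclusions that remain immobile for six hours can dissolve by about twelve and give way to mostly nuclear signal. Here, tracking happens within minutes, and the siblings show that inclusions are present. No rescheduling or lifetime curve is needed for this claim.

Action: Continue with the standard analysis.

1. Apply the same track quality criteria to every group, with group identities hidden.
2. Calculate mean speed per worm and summarize by plate and independent experiment.
3. Estimate the difference from the dark-kept line, with a confidence interval, since the fusion impairs movement even without light.
4. Present the illuminated Cry2olig-only group alongside, since it can have mild crawling defects of its own.
5. Report the fifteen-minute interval and show the sibling images.

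Limits: The result shows that inclusion-bearing animals are slower, although it does not prove that the inclusions themselves cause the slowing. Laboratories have had mixed results on persistence in darkness, so check it in your line if a later protocol introduces a long wait.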